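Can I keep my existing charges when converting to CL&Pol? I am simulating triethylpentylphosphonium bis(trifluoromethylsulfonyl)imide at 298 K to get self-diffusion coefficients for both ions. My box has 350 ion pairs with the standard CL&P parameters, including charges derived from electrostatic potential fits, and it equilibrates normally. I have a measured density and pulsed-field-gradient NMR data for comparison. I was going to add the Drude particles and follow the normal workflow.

Simulated diffusion coefficients come from the long-time slope of the mean squared displacement, so they reflect how strongly the charges, induced dipoles and dispersion terms hold neighboring ions together. That is why charges deserve a thought during conversion.

They can cause trouble with tetracyanoborate, where CHELPG values combined with Drude particles can aggregate the anions and slow diffusion severalfold, possibly because the buried boron and carbons are poorly fitted. Atomic dipole moment corrected Hirshfeld charges are the remedy there. Your anion is bis(trifluoromethylsulfonyl)imide, whose usual model is acceptable in polarizable form without that change, so keep your charges.

Add the Drudes, confirm that each core and Drude sum to the original atomic charge, apply your normal CL&Pol Lennard-Jones scaling, and read over the pair coefficients. Equilibrate at constant pressure, then run until the mean squared displacement is linear in time. Divide its slope by six to obtain D for each ion, and compare density and diffusion with your measurements as you would for any model.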